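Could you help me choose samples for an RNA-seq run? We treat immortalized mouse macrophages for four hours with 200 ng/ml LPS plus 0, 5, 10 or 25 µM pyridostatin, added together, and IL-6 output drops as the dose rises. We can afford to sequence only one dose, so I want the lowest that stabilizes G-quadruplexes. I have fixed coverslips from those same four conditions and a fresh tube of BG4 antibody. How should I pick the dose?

Most people would stain those coverslips and take the first dose that outshines LPS alone. However, LPS added with pyridostatin can erase the BG4 increase while cytokines remain suppressed, so you could reject every working dose. Choose from a new series without LPS.

1. Treat the same cell line with vehicle or 5, 10 or 25 µM pyridostatin for four hours.
2. Stain with BG4 and measure intensity per nucleus.
3. Divide each dose's mean by the vehicle mean in each of three independent experiments.
4. Test viability with LPS present, since the combination can be toxic at doses tolerated alone.
5. Sequence the lowest dose that gives ratios consistently above one, spares the cells and lowers IL-6.

Your existing coverslips can help you check whether the increase vanishes with LPS, which is worth doing because the evidence for this interaction is narrow. When you write up, say that the chosen dose stabilizes G-quadruplexes in unstimulated cells. That does not establish that they stay elevated during co-treatment or cause the expression changes.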